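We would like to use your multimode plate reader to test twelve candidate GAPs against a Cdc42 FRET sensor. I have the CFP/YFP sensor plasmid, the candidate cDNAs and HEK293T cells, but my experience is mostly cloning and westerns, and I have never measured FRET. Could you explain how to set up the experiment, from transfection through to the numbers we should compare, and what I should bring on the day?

You'll compare YFP/CFP emission ratios, which fall when a GAP inactivates most Cdc42 sensors.

1. Seed 25,000 cells per well in a black, clear-bottom, polylysine-coated 96-well plate.
2. Next day, transfect triplicates with 25 ng sensor and 5, 25 or 75 ng GAP, equalising DNA with empty vector. Include mock, sensor-only and known GAP (p50RhoGAP) controls, plus active and inactive sensor mutants.
3. After 24 to 48 hours, gently switch to phenol-red-free HBSS, since medium fluoresces. Keep cells attached, as trypsinising can switch some sensors off and hide GAP effects.
4. Excite near 430 nm and bottom-read 480 and 530 nm at fixed gain.
5. Subtract mock readings from each channel, divide YFP by CFP and normalise to sensor-only.

Bring the plate, warm HBSS, a multichannel pipette and your plate map. Avoid fluorescently tagged GAPs, and pilot the controls first: sensor-only must read well above the inactive mutant to leave room for a fall. Confirm hits in three independent transfections, alongside arginine-finger mutants, and blot negatives for expression.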